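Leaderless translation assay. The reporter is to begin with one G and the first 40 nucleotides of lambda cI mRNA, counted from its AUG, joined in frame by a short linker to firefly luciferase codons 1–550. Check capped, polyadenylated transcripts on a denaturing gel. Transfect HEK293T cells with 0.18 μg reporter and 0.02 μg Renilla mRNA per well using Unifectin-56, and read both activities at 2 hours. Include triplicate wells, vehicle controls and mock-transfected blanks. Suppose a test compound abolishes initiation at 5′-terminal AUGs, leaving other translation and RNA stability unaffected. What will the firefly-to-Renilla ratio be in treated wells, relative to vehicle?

The ratio can approach zero only if nearly all active luciferase starts at the terminal AUG. This construct, however, retains luciferase codon 1, a second AUG roughly 50–60 nucleotides from the cap, depending on the linker. Initiation there produces complete, active enzyme.

The two routes therefore compete. A small ribosomal subunit recruited through the cap recognises an AUG poorly when only one nucleotide precedes it, so many subunits will pass it. The short cI segment offers no further AUG to intercept them, and they reach the luciferase start with an adequate leader behind them. For treatment to reduce the signal by 90%, terminal initiation would have to outproduce this route about ninefold. That is unlikely for a capped transcript in unstressed HEK293T cells, where scanning is efficient and leaderless initiation is comparatively weak.

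As rough illustrations, equal contributions would give a relative ratio of 0.5, while a fourfold advantage for downstream initiation would give 0.8. Any ribosomes redirected from the blocked start would raise it further. Two hours is ample for both products to accumulate, and neither the RNA gel nor Renilla normalisation distinguishes them.

The ratio should therefore remain well above zero, plausibly around 0.5 to 1 times vehicle, although the exact value requires measurement. A fully effective compound could appear weak or inactive. The luciferase ATG should be deleted or mutated, and the linker kept free of start codons. A matched reporter lacking the terminal AUG would then establish the remaining background.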